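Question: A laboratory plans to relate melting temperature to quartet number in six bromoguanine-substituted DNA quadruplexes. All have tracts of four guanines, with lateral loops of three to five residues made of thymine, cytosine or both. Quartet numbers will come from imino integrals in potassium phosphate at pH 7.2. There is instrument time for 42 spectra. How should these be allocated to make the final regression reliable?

Model answer: The variants differ in something besides the quantity being counted: some carry protonatable groups next to the nuclei that supply the count. Interconversion between protonation states over microseconds to milliseconds can flatten nearby resonances. Because that loss is systematic, replicates will agree on the same wrong value.

Here the groups are loop cytosines, whose pKa rises above the free value of about 4.2 when they pair. A C•C pair stacked on an outer quartet can remove all four of its iminos near neutral pH, probably through such exchange. The evidence is limited to one fold, but any variant affected would enter the regression with three quartets when it has four. Stability due to its fourth quartet might then be credited to its loops.

The 42 spectra are therefore better spent on seven pH values per variant than on seven repeats. Cold spectra are an unreliable alternative, because the loops may remain mobile. Fold each variant once and measure it at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, with no reannealing. At the fullest point, probably below pH 6, calculate A/(4a), where A is one conformer's total Hoogsteen imino area and a is its average resolved one-proton area. Enter that number in the regression only if the aromatic fingerprint and conformer ratios show that the fold survived the titration.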